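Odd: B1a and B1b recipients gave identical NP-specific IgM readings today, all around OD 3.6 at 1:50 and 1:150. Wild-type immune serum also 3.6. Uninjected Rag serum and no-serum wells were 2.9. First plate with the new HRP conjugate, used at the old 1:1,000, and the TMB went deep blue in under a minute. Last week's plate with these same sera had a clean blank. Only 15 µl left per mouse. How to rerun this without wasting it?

The new conjugate is almost certainly too concentrated. No-serum wells at 2.9 put the problem in the detection steps, and 3.6 is around the reader's ceiling, so today's plate says nothing about B1a versus B1b. Don't use any more experimental serum until the blank is clean.

- Coat and block a plate as usual, and titrate the conjugate in twofold steps from 1:2,000 to 1:64,000, checking that the datasheet range is covered. Test each dilution against no serum, Rag serum and spare wild-type immune serum.
- Include wells with no conjugate, uncoated blocked wells, and the old conjugate if any remains.
- Choose the dilution giving a blank below about 0.1 and a positive around 1.5 to 2 after roughly 10 minutes in TMB.

If wells without conjugate turn blue, replace the TMB and use a clean reservoir. If background persists as the specific signal fades, the conjugate is probably binding the coat or blocker, which the uncoated wells will distinguish. Try fresh blocker and five washes with PBS containing 0.05% Tween 20, then fall back on the previous conjugate product if needed.

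For the real run, put 3 µl serum into 297 µl diluent to make 1:100. Carry 100 µl into 200 µl for each threefold step, making six to eight dilutions, and load 50 µl per well in duplicate. That leaves 12 µl per mouse, enough for several more attempts. If last week's readings suggest weak responders, start at 1:50 with 4 µl in 196 µl and transfer 60 µl into 120 µl instead. Any refrigerated dilutions left from today can be used first.

Put both groups on each plate with a wild-type standard curve, stop all wells after the same interval, and compare titers from the unsaturated part of the curves. Spin the serum tubes before opening them, since a few microlitres can hide in the cap.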